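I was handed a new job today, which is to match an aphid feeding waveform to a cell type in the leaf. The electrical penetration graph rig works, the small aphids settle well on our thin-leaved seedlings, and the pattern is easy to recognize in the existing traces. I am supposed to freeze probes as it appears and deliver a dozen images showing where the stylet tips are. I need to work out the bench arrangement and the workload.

My first instinct is to douse the aphid with liquid nitrogen, since that should stop it soonest. But the stylets are my only pointer to the cell, and a stream that knocks the animal loose will tend to take them along. I need the leaf to take the impact.

So I will let the aphid grip the upturned underside, rotate the leaf until the aphid hangs below, and pour on top while the waveform is still running. That means anchoring the gold wire to the rotating holder, or turning would tug on it. Powdered dry ice goes on straight afterward, and then I cut the leaf into 95% ethanol at dry ice temperature.

I must not discard leaves with no aphid on them, because the body usually breaks off and the stylets may still be there.

Even so, I can count on stylets in only one try out of two or three. A dozen images means at least 24 to 36 freezes, and more for spoiled dissections. The benefit of shielding comes from experience and has not been measured, so I will tally retention in a pilot.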